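Low recovery of a radioactive skin dose from a mouse's tissues and excreta looks like poor absorption. Yet mice can, for unknown reasons, breathe out label that rats scarcely exhale, so accounting designed for rats misses it.

Likewise, the point where slow brain waves reverse polarity marks the upper cortical layers in adult rats. In pups, deep currents dominate and push it lower, so the adult rule mislabels layers. Both readings trust a key written for another population.

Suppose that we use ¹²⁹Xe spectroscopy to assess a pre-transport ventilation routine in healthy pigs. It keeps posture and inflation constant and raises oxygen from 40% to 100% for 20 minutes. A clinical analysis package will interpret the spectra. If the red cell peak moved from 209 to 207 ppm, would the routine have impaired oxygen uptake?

The cases match in logic, though their mechanisms need not.

| Rule's source | New subject | Misreading |
|---|---|---|
| Rat | Mouse | Absorption too low |
| Adult | Pup | Layer too shallow |
| Human blood | Pig blood | Oxygenation worsening |

The package would read a falling shift as lost oxygen, and we might reject a useful routine. No analogy supplies the correct direction, but in pigs the shift is known to fall as oxygenation improves. Sparse evidence indicates that it continues past arterial saturation, by about the 2 ppm supposed here.

To interpret the result:

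- Confirm that the membrane peak stays near 197 ppm, moving only about 0.1 ppm.
- Measure arterial oxygen pressure just before each scan, since saturation will barely change.
- Include intermediate oxygen levels and a return to baseline.
- Replace the clinical conversion with a regression of shift on pressure in your own pigs.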